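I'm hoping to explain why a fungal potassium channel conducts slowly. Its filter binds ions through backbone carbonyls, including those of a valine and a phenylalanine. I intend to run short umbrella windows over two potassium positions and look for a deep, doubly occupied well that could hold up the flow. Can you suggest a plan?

A quick map could mistake one rotamer's landscape for the channel's. In CLC-ec1, the side-chain angle of the backbone ligand F357 determines whether a two-ion well appears. For your filter, that remains an open question.

Seed unrestrained torsions in each rotamer, in windows covering the well, your reference state, entry and exit, and rerun one seed with new velocities. If mean ion forces vary more across rotamers than reruns, map each rotamer under restraint, profile the torsion at each occupancy, and weight the maps by rotamer population before blaming any well.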